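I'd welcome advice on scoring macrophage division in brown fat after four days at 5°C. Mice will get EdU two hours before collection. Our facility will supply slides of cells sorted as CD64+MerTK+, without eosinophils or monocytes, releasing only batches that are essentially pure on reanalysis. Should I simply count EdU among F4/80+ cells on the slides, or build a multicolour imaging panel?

People often ask whether labelled cells could have arrived from the marrow, but your brief pulse leaves little opportunity.

Your readout does resemble a risky one, in which a single stain names the cells in a remodelling tissue. That misleads when another population shares the stain and contributes its own signal. Astrocyte-selecting beads, for instance, also capture myelin-lineage cells from young mouse brain, probably through a shared antigen. In whole digests of cold brown fat, F4/80 includes monocyte-derived dendritic cells, so its proliferation signal probably overstates macrophage division.

However, those cells have to be in the sample to mislead you. Yours will already have been identified as macrophages by CD64 and MerTK, independently of F4/80.

Use the simple count. Stain for F4/80, EdU and nuclei, calculate the EdU-positive fraction for each mouse, and compare it with warm controls. You can report that as macrophage labelling.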